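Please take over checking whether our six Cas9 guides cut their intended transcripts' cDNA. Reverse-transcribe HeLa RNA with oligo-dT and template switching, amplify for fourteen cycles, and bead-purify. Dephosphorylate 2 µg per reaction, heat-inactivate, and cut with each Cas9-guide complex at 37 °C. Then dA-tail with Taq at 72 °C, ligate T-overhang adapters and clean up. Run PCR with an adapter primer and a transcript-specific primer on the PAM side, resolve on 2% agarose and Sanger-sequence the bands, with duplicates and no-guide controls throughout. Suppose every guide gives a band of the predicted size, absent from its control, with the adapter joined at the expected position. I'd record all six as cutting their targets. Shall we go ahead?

The assay depends on Cas9 creating fresh 5′ phosphates in a pool whose existing ends can no longer ligate efficiently. Surviving phosphatase could erase that signal, while incomplete dephosphorylation or later shearing could let adapters join elsewhere. The first would cause missing bands, and the others would also affect the no-guide controls. None readily explains a guide-dependent junction at the predicted position.

Cas9 also clings to DNA after cutting and could shield the ends. However, the PAM side is generally the more accessible end, and tailing at 72 °C should denature the protein while leaving long cDNA largely double-stranded. Besides adding an A, Taq can fill in a staggered cut, which might shift the junction by a base or so without implying a different target. Its 5′ nuclease could act on branched molecules left by amplification, but it has no evident reason to cut three bases from the PAM only when the matching guide is present.

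The guide RNA might conceivably act as a primer, which a no-guide control would miss. Yet its targeting sequence lies at the 5′ end, with scaffold at the 3′ end, and priming would not produce the expected adapter junction. Truncated cDNAs from internal oligo-dT priming or premature template switching are shared with the controls, and sequencing would expose mispriming in the final PCR.

That PCR can reveal a small cleaved fraction, so band strength says little about efficiency. Naked cDNA also lacks the introns and chromatin of a genomic target. Neither limitation affects the stated question, which is simply whether each guide cuts its cDNA.

Go ahead as planned. With correctly sized, guide-dependent bands and the expected junctions, the risk of a false positive is very low, and all six guides can confidently be recorded as cutting their target cDNA in vitro.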